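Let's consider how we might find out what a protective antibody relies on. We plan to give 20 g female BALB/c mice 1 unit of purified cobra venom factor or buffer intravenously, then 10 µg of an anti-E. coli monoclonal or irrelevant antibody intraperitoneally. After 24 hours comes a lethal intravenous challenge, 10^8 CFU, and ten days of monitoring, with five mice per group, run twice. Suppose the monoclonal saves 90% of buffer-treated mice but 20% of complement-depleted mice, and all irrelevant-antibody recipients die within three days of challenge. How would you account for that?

Cobra venom factor consumes C3 and, depending on its source, C5. Depletion develops within hours and generally lasts a few days, covering both the challenge and the period in which the controls die. The fall from nine survivors in ten to two therefore points toward complement, provided the treatment has not harmed the mice in some other way.

One possibility is that the factor itself kills. The irrelevant-antibody groups cannot exclude this, since all of those mice die anyway. However, it would have to kill nearly 80% of otherwise protected animals to explain the result. One unit of purified material per mouse is an ordinary, well-tolerated depleting dose, and the burst of complement activation subsides long before the challenge 24 hours later. Any acute toxicity should also be evident before bacteria are given. This explanation is very unlikely.

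A subtler difference is that depleted mice lose their own complement defence as well as whatever the antibody recruits. Complete mortality in both control groups does not prove equal susceptibility, so this effect need not cancel. To account for everything, it would have to overwhelm an antibody working just as well by another route. Some contribution is plausible, but native complement already fails to control this challenge, and antibody bound to a bacterial surface is an effective way to direct complement onto it. Times to death in the two control groups, or their early blood counts at a lower inoculum, would indicate how large the contribution is.

The likeliest account is that protection at this antibody dose and challenge depends substantially on complement. The experiment does not distinguish membrane attack complex lysis from C3-mediated uptake by phagocytes, because depletion removes both. The two surviving depleted mice could reflect Fc receptor-mediated clearance or residual complement, but they are too few to establish a second mechanism.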